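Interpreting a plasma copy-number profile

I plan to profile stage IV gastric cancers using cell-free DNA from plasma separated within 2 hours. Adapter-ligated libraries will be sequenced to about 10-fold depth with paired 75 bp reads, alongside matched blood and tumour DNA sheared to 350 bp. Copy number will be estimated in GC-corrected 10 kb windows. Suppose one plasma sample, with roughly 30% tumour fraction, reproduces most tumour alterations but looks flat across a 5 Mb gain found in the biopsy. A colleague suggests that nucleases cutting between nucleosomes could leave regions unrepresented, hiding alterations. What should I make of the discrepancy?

I'll start with how visible this gain should be. Tenfold depth at 150 bases per pair means roughly 200 million fragments, or 650 per 10 kb window. One extra copy on a diploid background at 30% tumour fraction raises coverage by about 15%. Counting noise is about 4% per window, and the region spans 500 windows, so even with a few percent of residual systematic bias, the gain should stand out.

Could nuclease cutting erase it? Nucleosomes repeat roughly every 190 bp, so each window averages over about 50 and the whole region over about 26,000. Cutting does deplete linkers and active promoters, but those gaps are small. To cancel the gain, tumour fragments would have to be recovered about a third less efficiently across the entire 5 Mb. Broad chromatin differences can shift coverage modestly, but such a large, neatly matching loss is unlikely. Missing DNA would also tend to produce a dip, whereas I see normal coverage.

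I then wonder whether the gain is simply rarer in the DNA reaching plasma. A biopsy samples one site, while plasma in stage IV disease pools several deposits according to how much each sheds. If only a tenth of the tumour-derived DNA came from cells carrying the gain, the rise would be about 1.5%, which could easily look flat.

I would read this as tumour heterogeneity, with the gain present in the biopsied clone but absent or scarce in the main shedding population. I would check its amplitude and clonality in the biopsy, then use the segment's mean plasma coverage and allelic imbalance at SNPs heterozygous in the matched blood to bound its contribution. Another tumour site would help confirm that reading.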